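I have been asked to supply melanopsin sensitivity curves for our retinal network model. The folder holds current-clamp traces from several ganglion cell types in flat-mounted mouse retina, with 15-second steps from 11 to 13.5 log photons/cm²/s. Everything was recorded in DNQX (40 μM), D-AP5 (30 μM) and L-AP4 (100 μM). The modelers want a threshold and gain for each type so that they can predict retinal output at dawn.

Voltage recorded in these three drugs can still contain an OFF signal, probably because some GluK1 kainate receptors remain unblocked. Light removes that leftover excitation and pulls the cell negative. If I simply fit these amplitudes, I could overestimate thresholds or hand the modelers an inhibitory melanopsin effect that does not exist.

I will first look for step-long hyperpolarization and offset bursts, especially at dim intensities where melanopsin contributes little. Quiet array recordings would not reassure me, since population spikes may hide this signal.

What I most need is fresh recordings with the GluK1 antagonist ACET at 1 μM. I will request the same steps in control medium, L-AP4, the full cocktail, and the cocktail plus ACET, along with time-matched controls for wash-in. For each step, I will take the lower envelope over the last five seconds and subtract baseline. Only slow depolarizations surviving ACET will enter my fits.

Support for this leakage is narrow and differs between labs, so I must check each type before assuming that it is affected.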